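A virologist would naturally assume that more fluorescence means more infection. But I've been reading that when a fluorescent virus fuses and kills cultured cells, the dying ones go dark, and some stay attached. The furthest advanced infections then get scored as uninfected.

Something similar affects T cells in tumours after vaccination against a self antigen. Probes that bind their receptors can find fewer cells than a cytokine test does, probably because impaired cells bind the probe poorly. In both cases, the condition under study makes cells harder to recognise.

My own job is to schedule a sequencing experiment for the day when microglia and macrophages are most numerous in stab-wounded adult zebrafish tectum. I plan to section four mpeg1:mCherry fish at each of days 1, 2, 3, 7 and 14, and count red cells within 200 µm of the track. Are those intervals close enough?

Red fluorescence is my equivalent of the viral glow or bound probe, and the fresh wound is what might weaken it. If early counts run low while later ones recover, the peak could appear late, however closely I sample. Unlike the virologist, I can't simply fix before the signal fades, because those early days are part of my question.

For tectum this is conjecture. In lesioned adult retina, however, mpeg1:mCherry misses many apparent macrophages on days 1–3, while labelling essentially all control leukocytes. I'll build my curve from all L-plastin-positive cells, and plot the reporter-negative share beside it to test the conjecture. Each time point also needs Mpx staining and H&E, so that a wave of neutrophils can be recognised and subtracted before I choose the sequencing day.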